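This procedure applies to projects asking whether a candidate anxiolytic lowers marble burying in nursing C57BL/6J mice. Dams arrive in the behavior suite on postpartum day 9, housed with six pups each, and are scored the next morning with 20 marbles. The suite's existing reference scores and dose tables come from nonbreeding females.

1. Test each dam alone, keeping her pups warm in another room. With pups, she buries about one marble in home or novel cages, which hides any decrease.
2. Allow 30 minutes of acclimation and 20 of testing, so that separation time is constant.
3. Pilot untreated dams with and without litters, because the evidence is sparse and the gap estimates the room for an effect.
4. Replace the existing tables with data from dams. Repeated low-dose citalopram can nearly stop separated dams from burying without affecting nulliparous females, so borrowed data could exclude a working dose.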